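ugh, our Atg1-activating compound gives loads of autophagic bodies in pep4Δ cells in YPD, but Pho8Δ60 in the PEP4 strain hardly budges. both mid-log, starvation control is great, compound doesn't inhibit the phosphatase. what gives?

My bet is that the bodies are real but growth hides the Pho8Δ60 signal. I'd consider these causes in order.

1. Division in YPD probably dilutes the activated enzyme, whereas starved controls barely divide. To check, arrest cells at OD600 0.3 with fresh 200 mM hydroxyurea for four to eight hours, with compound or vehicle. This leaves TORC1 active, so activity should rise only with compound. If vehicle rises too, drug stress confounds the test.
2. The bodies are small. Activating Atg1 with TORC1 still on may not give the rise in Atg8 that supports full-sized autophagosomes, and half the diameter means an eighth of the volume. Blot for Atg8 and, if it's low, try raising its expression.
3. They contain mostly selective cargo, which excludes cytosol. Check whether they need a receptor (Atg19, Atg32 or Atg36), rather than Atg11, which also supports bulk autophagy in fed cells. If so, use Ape1 maturation or Om45-GFP or Pex14-GFP processing, respectively.
4. The strains get different effective doses. Match treatment time, density and background, especially any drug pump deletions, then run a two to six hour time course.

The quickest way to separate small from selective bodies is to compare diameters and contents with starved cells by TEM, if you already have images. Bulk bodies are typically 400 to 500 nm across and full of ribosomes, whereas Cvt bodies are nearer 150 nm. Include vehicle-treated pep4Δ cells, which accumulate some vesicles anyway, and confirm that your bodies need ATG1.

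Meanwhile, run GFP-Atg8 processing in the PEP4 strain. Increased free GFP with Pho8Δ60 still flat after arrest supports small or selective bodies, while no increase points back to exposure.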